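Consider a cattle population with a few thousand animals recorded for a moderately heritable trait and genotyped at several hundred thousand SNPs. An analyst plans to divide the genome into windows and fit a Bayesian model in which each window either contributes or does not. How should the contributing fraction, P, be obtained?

Each record combines genetic effects and a residual. Let a fraction P of W windows contribute, with each of a window's m SNPs entering with probability min(1, k/m). About PWk SNPs then carry effects. With mean heterozygosity H and common effect variance σ², additive variance is approximately Va = HPWkσ². A starting proportion P₀ therefore gives σ² a prior mean of Va/(HP₀Wk).

Many small effects and fewer large ones can yield the same Va, so matching Va cannot validate P. In simulated cattle, a true tenth comes back as nearly one at 150 SNPs per record, yet is recovered at about a dozen. Separate window variances supply another off switch, stranding P near its start at both densities.

It follows that the estimate needs a common variance and a panel checked against known truth. Simulate traits on the actual genotypes and record count, then fit full and evenly thinned panels from 0.04 and 0.4, with k = 10 for about 50,000 SNPs. Use the full panel if it recovers P, and several assumed values if neither does. When only the thinned panel succeeds, first try holding its estimate fixed at full density.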